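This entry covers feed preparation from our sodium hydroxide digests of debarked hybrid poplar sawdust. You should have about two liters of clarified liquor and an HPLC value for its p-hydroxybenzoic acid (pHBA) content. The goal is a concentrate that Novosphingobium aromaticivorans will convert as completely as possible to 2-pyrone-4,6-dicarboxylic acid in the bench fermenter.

1. Extract twice with ethyl acetate at pH 5.5. Oil extracted at pH 2 apparently contains extra acids and can need fourfold more ammonia, causing inhibition that outweighs any additional aromatics.
2. Back-extract repeatedly into plain water, which leaves colored impurities behind. Check recovery, since this workup is only lightly tested.
3. Concentrate the water, neutralize with ammonia and measure ammonium per pHBA. Repurify or dilute if the molar ratio is well above 1, because conversion declines beyond roughly 100 mM total ammonium, including that from pH control.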